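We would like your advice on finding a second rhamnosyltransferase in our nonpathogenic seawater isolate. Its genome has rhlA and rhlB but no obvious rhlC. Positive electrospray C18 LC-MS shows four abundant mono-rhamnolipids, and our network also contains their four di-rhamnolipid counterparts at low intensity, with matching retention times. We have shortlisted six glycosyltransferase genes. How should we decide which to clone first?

Hold the cloning, because your ion source may be supplying that second sugar. Mono-rhamnolipids can apparently gain rhamnose during electrospray, producing convincing network nodes. Overlay each pair's chromatograms. Weak heavier ions with identical apexes and shapes are suspected artifacts and must not be presumed parents.

Support for this reaction is limited, and fragmentation also causes coelution. Check that mono- and di-rhamnolipid standards separate, see which matches your peak, and test pure mono-rhamnolipid at similar concentration for the heavier ion. Pursue genes once a distinct, normally earlier, di-rhamnolipid peak appears. Its absence would not prove inability.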